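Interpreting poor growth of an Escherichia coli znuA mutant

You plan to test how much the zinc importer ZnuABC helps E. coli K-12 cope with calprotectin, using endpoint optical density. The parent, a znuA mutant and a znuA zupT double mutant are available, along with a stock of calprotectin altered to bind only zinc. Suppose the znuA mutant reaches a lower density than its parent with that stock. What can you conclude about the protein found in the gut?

So far, you can conclude only that the mutant has a defect with that variant. Native calprotectin has an additional site that binds zinc, manganese or ferrous iron, and disabling it changes which metals the cells encounter.

In Staphylococcus aureus Newman, this changes the result. A mutant lacking the importer component AdcA grows worse than its parent with zinc-only protein, while wild-type protein produces no detectable defect. That is known at 480 µg/ml in 38% tryptic soy broth and 62% buffer, supplemented with 1 µM each of manganese and zinc. It isn't established that the discrepancy extends to E. coli, so measure the native protein's effect directly.

1. Obtain wild-type calprotectin and prepare a dose series in your assay medium, including wells without protein.
2. Grow the parent, single mutant and double mutant across the series. Keep the double mutant even if the single looks healthy, because one importer can cover for another.
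3. Divide each optical density by the same strain's density without protein. Compare each mutant with the parent at every dose. These comparisons answer your question about native calprotectin in this medium.
4. If you hope to use the variant as a substitute later, choose one partly inhibitory dose. Grow parent and znuA mutant side by side with each protein at that same dose.
5. Normalize as in step 3, then divide the mutant's value by the parent's for each protein. If the two ratios differ, the choice of protein affects your conclusion.
6. Record the results under the name of the protein used, without pooling them.

A defect confined to the variant is still a real result, and site variants remain useful for asking which withheld metal matters. Keep it as a finding about that metal environment, and let the wild-type series decide what you say ZnuABC does against calprotectin.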